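Host depletion is meant to reveal rare bacteria in milk by breaking the animal's cells and digesting their DNA before sequencing. Ethanol preservation would seem to leave bacterial DNA equally exposed. Nevertheless, enough can come through for sensitive detection, for reasons not understood.

A better understood survivor is the exon junction complex, a group of proteins that closes around spliced RNA. The detergent Empigen removes looser partners, but this locked assembly stays on and can be isolated without crosslinking. Both procedures look more destructive to their targets than they are.

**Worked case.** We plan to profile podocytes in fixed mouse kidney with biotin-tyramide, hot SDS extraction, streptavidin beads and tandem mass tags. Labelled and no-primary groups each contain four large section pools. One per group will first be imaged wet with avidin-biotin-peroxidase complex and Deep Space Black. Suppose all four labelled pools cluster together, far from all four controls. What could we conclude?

One pool would have kept its signal through a seemingly ruinous step. The stain corresponds to ethanol or Empigen, and protein-bound biotin to the surviving DNA or complex. Dismissing the agreement because avidin "must" block capture would sacrifice good data. Nor would mere exposure to the staining reagents explain it, since the stained control stays with the controls.

In mouse brain, such sections remain usable replicates after sonication in 4% SDS with 1% deoxycholate and an hour at 99 °C, probably because avidin is denatured. This result would support extending that practice to kidney, without excluding small changes in individual proteins. Compare totals before normalization, which can conceal poor recovery, and examine stained-to-unstained log ratios. If both lie within the variation among unstained pools, retain all four replicates.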